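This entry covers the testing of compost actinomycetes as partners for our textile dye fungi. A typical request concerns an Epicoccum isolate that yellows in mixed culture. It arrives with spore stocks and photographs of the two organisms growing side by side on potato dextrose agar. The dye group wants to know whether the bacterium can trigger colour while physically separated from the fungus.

Dense mycelium can show almost no response to a signal that clearly colours thin mycelium, possibly because each cell receives less. Even minimal agar supports too much growth, so confine the food to small plugs.

1. Pour agar containing 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. Add no carbon or nitrogen, since keeping the fungus sparse matters most.
2. Cut two opposing 15 mm wells. Try several separations, because colour must appear before contact.
3. Fill one with minimal agar containing 1% glucose, 10 mM nitrate and required supplements. This feeds the fungus locally.
4. Fill the other with M79 agar to feed the bacterium. It contains 10 g glucose, 10 g peptone, 1 g casamino acids, 2 g yeast extract and 6 g NaCl per litre, at pH 7.2.
5. Apply 1 µL of spores per plug, at 5 × 10⁶/mL for the fungus and 5 × 10⁸/mL for the bacterium.
6. Include fungus-only plates. The design has qualitative support from just one Aspergillus pairing, so check that your isolate spreads without colouring from starvation. Do not enrich the base, as that restores dense growth.
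7. Incubate for about seven days at 30°C, or cooler if your isolate requires it. Look for colour confined to the facing side. If it is weak, reduce fungal density before reporting a negative.
8. Exclude contact by buried hyphae. Enclose the bacterium in dialysis tubing, or replace it with 10 µL of sterile-filtered seven-day supernatant on a small plate. Expect paler colour.
9. Verify the product, because colour is only a proxy. Extract 1 cm squares from across both colonies, each in 3 mL of acetonitrile, acetic acid and water (79:1:20). Compare absorbance at 400 nm, or your dye's own maximum, with LC-MS measurements.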